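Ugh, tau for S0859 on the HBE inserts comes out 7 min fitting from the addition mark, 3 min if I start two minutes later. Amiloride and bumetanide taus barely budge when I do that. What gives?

Most likely you're fitting two opposing responses. In HBE cultures, S0859 causes a small, transient rise in current, possibly through calcium-activated chloride channels, which masks the early decline and inflates tau. Your stable amiloride and bumetanide taus argue against slow bath mixing.

Slide the fit start in 30-second steps, keeping the end fixed, and inspect the residuals:

1. If tau falls and then levels off, fit from there. Slow drug access and bicarbonate depletion can also cause a lag, but fit a free delay only once you've ruled out the transient.
2. If tau keeps changing and also depends on the end point, the plateau is poorly defined or rundown is contributing. Record for 20 to 30 minutes and correct for drift using matched DMSO controls.
3. If there's a bump or step just after addition, check whether DMSO alone reproduces it, and exclude that interval consistently either way.

To time the transient, run matched inserts with CFTRinh-172 added beforehand. You can subtract that response as an approximate correction, but only if it returns to baseline, or you'll remove real inhibition. Alternatively, try apical CaCCinh-A01, checking that it removes the transient and spares CFTR current.

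The 3 minutes is probably closer, but don't quote it until it holds across start times. If nothing stabilises, report plateau inhibition, since the transient distorts half-times too. Once it's dealt with, try two S0859 concentrations: faster kinetics at the higher one would suggest that you're partly timing drug arrival or binding.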